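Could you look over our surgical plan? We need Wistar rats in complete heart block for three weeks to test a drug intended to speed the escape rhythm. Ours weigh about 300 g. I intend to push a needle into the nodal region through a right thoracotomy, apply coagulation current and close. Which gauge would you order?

Order 0.8 mm wire instead, and polish its end smooth and round. Needles bond to myocardium under current, so pulling them out often causes fatal bleeding. Lasting block needs no puncture.

Lay the tip gently on the muscle between the aortic root and its neighboring fat pad, avoiding the aorta itself, and coagulate at 25 W for 3 seconds. Keep it narrow, since 2 mm usually means a lethal aortic injury.

Experience elsewhere is mixed, and these settings suit smaller rats, so check survival and three-week block in a few of yours first.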